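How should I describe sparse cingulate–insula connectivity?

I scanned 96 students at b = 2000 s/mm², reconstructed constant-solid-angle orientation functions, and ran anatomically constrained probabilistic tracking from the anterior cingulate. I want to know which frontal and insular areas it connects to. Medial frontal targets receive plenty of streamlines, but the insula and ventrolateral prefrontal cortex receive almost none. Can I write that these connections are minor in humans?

Best answer: Not yet. Those fibers cross large anterior–posterior bundles that can capture even probabilistic streamlines, and macaque tracing supports the connections.

Check whether the intervening deep frontal orientations point mostly forward and backward. If so, align your students' data and calculate the across-subject standard deviation for every voxel and direction there. Replace each native amplitude F with F/SD, which promotes faint but consistent orientations, and rerun identical tracking.

Gains should concentrate in your two missing targets, whereas uniform gains suggest mere flattening. Validation is limited, so present both versions.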